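If a reaction stops when you leave a protein out, have you shown what that protein does? Consider E2 proteins, which carry the small tag ubiquitin. With a shortened form of the enzyme HUWE1, even an E2 unable to carry ubiquitin can support tagging, and nobody knows how. Omission removes a thing's presence along with its chemistry, so it cannot say which mattered.

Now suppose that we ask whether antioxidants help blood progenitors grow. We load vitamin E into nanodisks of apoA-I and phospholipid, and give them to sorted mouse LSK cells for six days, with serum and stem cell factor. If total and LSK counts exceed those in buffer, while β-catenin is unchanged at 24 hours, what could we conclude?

Our buffer well is the reaction without E2. It lacks the chemistry we care about, but also the whole particle, so we might credit vitamin E with growth it never caused. We could conclude only that the preparation increases the counts.

You may object that these particles resemble HDL, which restrains progenitors in fat-fed mice. Yet in normal sorted cultures, disks with no cargo can increase both counts, by an unknown route and without detectable β-catenin stabilization. Our quiet pathway assay therefore clears nothing. Add wells of empty disks with the same lipids, apoA-I dose and feeding schedule. Count viable cells, multiply by the LSK fraction, and credit the vitamin only with the ratio of loaded to empty disks, paired across independent experiments.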